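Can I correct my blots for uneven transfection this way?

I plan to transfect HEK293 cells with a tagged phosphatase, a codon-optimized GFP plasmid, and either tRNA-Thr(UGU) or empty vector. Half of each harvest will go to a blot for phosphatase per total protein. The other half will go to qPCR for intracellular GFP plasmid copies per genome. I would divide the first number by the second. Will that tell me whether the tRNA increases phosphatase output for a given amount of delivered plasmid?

Yes, your calculation suits that question.

There is a problem with this plasmid combination when people estimate delivery from GFP fluorescence or a GFP band. Extra tRNA-Thr(UGU) makes transiently transfected HEK293 cells produce more codon-optimized GFP protein, despite the near absence of its matching codon, ACA, from that reporter. Dividing by the protein then shrinks any real increase in the target.

Your denominator, however, is DNA. A plasmid counts once in qPCR however much protein is made from its transcripts, so greater output per plasmid does not inflate your delivery estimate.

For each sample, calculate:

Corrected output = (phosphatase band / total protein) / (GFP plasmid copies / genome copies).

Then divide the corrected output with tRNA by the corrected output with empty vector. Keep the phosphatase and GFP plasmid amounts the same in both mixes, and match the tRNA plasmid with an equal mass of empty vector. Repeat with independent transfections and average the fold changes as you normally would. Go ahead with the qPCR correction.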